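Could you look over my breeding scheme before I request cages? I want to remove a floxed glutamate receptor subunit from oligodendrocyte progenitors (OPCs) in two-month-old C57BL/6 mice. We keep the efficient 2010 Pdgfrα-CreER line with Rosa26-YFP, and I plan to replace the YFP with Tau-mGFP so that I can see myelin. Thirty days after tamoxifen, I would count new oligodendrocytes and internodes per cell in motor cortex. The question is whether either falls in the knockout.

The reporter swap is the part to rethink. Your driver is reportedly OPC-specific with YFP, yet with Tau-mGFP it produces GFP across the motor cortex and corpus callosum at both one week and one month. You cannot pick out OPCs or new oligodendrocytes. The reason has not been identified, and the little evidence available says that one tamoxifen dose in place of four does not help. Here is what I would do.

1. Import the less efficient Pdgfrα-CreERT2 line for tracing. Ask the supplier to confirm that it is the 2008 transgenic, since the names are so alike. It marks a countable subset of cells with distinct internodes.

2. Run a pilot before expanding. The problem is known from only one adult C57BL/6 colony, and any new pairing needs checking locally. Stain for GFP and PDGFRα on days 7 and 30, with vehicle-treated littermates of identical genotype. You want separable lineage cells after tamoxifen and almost nothing after vehicle.

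3. Gavage the cohorts with 300 mg/kg tamoxifen on four consecutive days, and measure subunit deletion without relying on GFP. Plan on about half of OPCs losing it, compared with about 90% under your current driver. Those figures come from one gene, so yours may differ.

4. Identify green cells by shape and PDGFRα staining. Make sure both genotypes have the same proportion of OPCs labeled, then compare fates and internodes.

5. Confirm cell numbers, especially if you see no difference, using your current driver without Tau-mGFP. A week after the first gavage, begin 24 days of EdU at 0.2 mg/mL in the water. Check that almost every OPC is labeled, and compare densities of cells positive for both EdU and CC1. Your internode conclusions will still depend on partial deletion.

Request cages for two crosses: the 2008 line for tracing and the 2010 line for EdU.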